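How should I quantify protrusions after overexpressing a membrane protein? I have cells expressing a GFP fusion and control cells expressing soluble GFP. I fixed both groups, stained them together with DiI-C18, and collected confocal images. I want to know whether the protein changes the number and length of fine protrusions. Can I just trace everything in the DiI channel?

Best answer: DiI can fill induced thin tubules poorly, so identical staining can selectively lower your overexpressing group's counts and lengths. Trace GFP instead, replacing soluble GFP with a GFP-tagged surface membrane protein that induces no tubules. Alternatively, pair red-tagged constructs with NBD-C6-sphingomyelin, which reaches tips better. The dye evidence is qualitative and limited to one protein, so check any stain against your tag.

Fixation can also remove or shorten protrusions. Compare tag-channel counts and lengths live and fixed in both groups, and measure live if either falls.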